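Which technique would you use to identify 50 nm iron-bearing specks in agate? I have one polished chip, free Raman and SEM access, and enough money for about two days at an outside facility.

I'd use TEM on a FIB lamella, combining nanobeam electron diffraction with EDS. That gives you structure and chemistry from individual 50 nm specks, which you need to separate hematite, goethite and other iron phases.

Do the free work first. Run Raman on speck-rich bands, below about 1 mW to avoid turning goethite into hematite, and compare with clear agate. It won't resolve single specks, but clusters may show hematite near 225, 292 and 410 cm⁻¹ or goethite near 300 and 385 cm⁻¹. If you only need the dominant mineral and get a clear match, you can stop there.

Otherwise, carbon coat the chip and use backscatter SEM to locate dense clusters at the surface, photographing landmarks for the FIB operator. An empty lamella is your biggest financial risk. Spend one paid day cutting two lamellae, about 70 to 100 nm thick with a low-voltage finish, and the other on TEM with an experienced operator. Ask for images and diffraction before EDS, starting at low dose. If quartz swamps the patterns, have the operator illuminate the area at 200 to 300 kV until its spots fade, since it amorphizes faster than some iron minerals. Yours may not survive, especially if goethite, so check on a spare speck that its own spots stay unchanged. The chip will remain almost intact.

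Synchrotron micro-XANES is the better choice if you mainly want oxidation state or the specks prove poorly crystalline, and academic beamtime is often free by proposal.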